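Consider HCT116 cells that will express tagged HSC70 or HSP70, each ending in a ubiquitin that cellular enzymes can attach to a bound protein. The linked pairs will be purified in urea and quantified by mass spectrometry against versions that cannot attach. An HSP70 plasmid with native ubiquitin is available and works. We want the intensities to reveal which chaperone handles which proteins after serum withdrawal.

Suppose a partner is captured at rate c and its conjugate is removed with rate constant k. At steady state, its amount is c/k. With background b in the same units, enrichment over the nonconjugating ΔGG control is roughly E = 1 + c/(kb).

Reading E as binding thus assumes comparable removal. However, the fused ubiquitin's lysine 48 can seed chains recognized by the proteasome, giving k = k₀ + k₄₈. If k₄₈ is very large, E approaches 1 even for real partners. Normalizing to bait cannot recover signal that has sunk into background.

The extra term depends on the bait. This would explain why wild-type ubiquitin can abolish nearly all hits for HSC70, which assists degradation, yet spare HSP70.

Arginine cannot accept ubiquitin, so K48R removes that term. Build both baits and their ΔGG controls with K48R, replacing the working plasmid too. Estimate E as the ratio of bait-normalized means from about twelve samples each.

This model is an inference, since turnover has not been measured. Check your rebuilt baits by their recovery of HOP, HIP and HSP90.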